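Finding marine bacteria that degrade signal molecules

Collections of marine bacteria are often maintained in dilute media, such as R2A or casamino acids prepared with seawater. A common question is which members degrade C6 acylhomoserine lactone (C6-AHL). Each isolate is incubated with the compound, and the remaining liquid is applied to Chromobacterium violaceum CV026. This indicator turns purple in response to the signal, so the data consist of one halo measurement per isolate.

Growth and signal incubation should take place in different liquids. These seawater media can abolish the response to 10 μM C6-AHL without any cells, so dosing cultures directly can make an entire collection appear active. Alkaline ring opening and interference with the indicator are possible explanations, but neither is established.

Each isolate is grown until turbid in its preferred medium. Cells from 0.5 mL are pelleted, washed, and resuspended in 0.5 mL of phosphate-buffered saline (PBS) containing 10 μM C6-AHL. After shaking at 30°C for up to 24 hours, the pH should be below 7.5. Equal volumes of supernatant are placed in wells in CV026 overlay plates and read after a day at 30°C. Diminished halos count only when cell-free PBS with AHL, incubated identically, produces clear purple. Hits require heat-killed controls and confirmation by mass spectrometry.

The transfer can miss secreted enzymes and activity in salt-dependent strains. It may be omitted for any medium that preserves a strong halo through a full cell-free incubation.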